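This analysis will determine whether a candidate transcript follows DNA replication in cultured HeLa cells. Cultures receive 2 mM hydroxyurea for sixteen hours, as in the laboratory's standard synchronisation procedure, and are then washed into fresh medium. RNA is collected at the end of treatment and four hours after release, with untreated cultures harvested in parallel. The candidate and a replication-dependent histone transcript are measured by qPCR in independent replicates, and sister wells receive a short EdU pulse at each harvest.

The candidate will be scored by the usual criterion of a fall during treatment and a rebound after release. That criterion fails when the exposure prevents proliferation from restarting within the sampling window. Juvenile liver fluke given 25 mM hydroxyurea for a week appear to be such a case, since they resume growing while labelled nuclei remain scarce. The present experiment uses an overnight synchronisation block in a cell line known to resume DNA synthesis within hours of release. A replication-linked transcript should therefore return, and the criterion needs no adjustment.

For each replicate, expression will be normalised to stable reference genes and divided by the value in the parallel untreated culture. We will test on the log scale whether this ratio is below one during treatment and whether it increases after release. It may exceed one, because the released cells pass through S phase together. EdU and the histone transcript will serve as routine controls for the block and release. A candidate showing both changes will be advanced, and one that stays low will be scored as not following replication.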